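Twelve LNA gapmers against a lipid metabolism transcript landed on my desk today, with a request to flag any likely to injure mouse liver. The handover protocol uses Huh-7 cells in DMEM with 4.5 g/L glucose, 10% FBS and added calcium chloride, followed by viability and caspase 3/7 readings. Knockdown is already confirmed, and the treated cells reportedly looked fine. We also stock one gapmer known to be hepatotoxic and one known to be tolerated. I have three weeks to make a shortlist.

The detail that stops me is 4.5 g/L glucose on a hepatoma line. Huh-7 cells fed that way get much of their ATP from glycolysis and can survive the mitochondrial damage that appears to contribute to gapmer toxicity. Knockdown tells me the oligos got in, but a harmful one could still give only a faint response. Replacing glucose with galactose will make the cells depend on their mitochondria. Low-glucose DMEM will not do, since it still holds about 5.5 mM.

For each 50 mL, I will mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. That gives 10% serum, 10 mM galactose and 9 mM added calcium. A conventional base with 4 mM glutamine and 1 mM pyruvate will serve. I will make a matching batch with glucose.

All twelve candidates and both references go into both media, titrated up to about 3 µM. First I will pilot days two through five and choose the times that best separate the references. Toxicity should emerge near 48 hours and cell loss by 72, so an early negative means little.

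Galactose changes growth by itself. After subtracting background, I will therefore divide each signal by that of oligo-free cells with the same sugar and calcium.

A run counts only if untreated galactose cells stay healthy and the references separate. With thresholds set from those references, I will flag concentration-dependent viability loss or caspase activation in galactose, however normal the glucose wells look. Propidium iodide and JC-1 will then check death and depolarization.

The gapmer evidence for this approach is narrow, so I will calibrate with any other oligos whose animal outcomes we know. My shortlist must also note that these cells can miss mouse-specific off-targets and immune effects.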